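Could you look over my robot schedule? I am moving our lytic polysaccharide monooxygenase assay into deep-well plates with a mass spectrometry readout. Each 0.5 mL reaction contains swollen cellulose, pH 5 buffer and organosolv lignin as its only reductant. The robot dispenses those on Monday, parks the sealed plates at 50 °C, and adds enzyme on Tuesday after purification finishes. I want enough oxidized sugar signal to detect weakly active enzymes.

Your only electron donor spends a day in warm buffer with cellulose before it meets any enzyme. That can reduce oxidized sugar yield even in a sealed well from which nothing is removed, so weak enzymes could fall below detection. Soluble phenolics seem to carry the electrons, but extra steeping should not be counted on to help.

Move all wet dispensing to Tuesday.

1. On Monday, portion 5 mg of dry, unwashed lignin into each well.
2. Once the enzyme is ready, add buffer, 10 mg of cellulose and 0.25 mg of enzyme in one pass, giving every well the same brief delay.
3. Shake for 24 hours with liquid and solids together. Include no-enzyme, no-donor and 1 mM ascorbate wells.
4. If purification runs late, leave the plates dry.

Support for this timing is narrow and results vary between laboratories, so check it on a pilot plate. Give replicate parked and fresh wells equal time with enzyme, then divide their blank-corrected signals, parked over fresh. Allow parking only if that ratio is near or above one.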